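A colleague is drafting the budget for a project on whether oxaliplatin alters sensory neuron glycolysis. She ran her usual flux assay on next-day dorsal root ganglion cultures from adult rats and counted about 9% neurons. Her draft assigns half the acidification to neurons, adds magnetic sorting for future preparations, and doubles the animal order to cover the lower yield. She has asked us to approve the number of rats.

Measure the non-neuronal contribution before ordering extra rats. It can be minimal for both acidification and oxygen use, so her assumed half may buy unnecessary sorting that loses large neurons.

Because support is limited, she should check treated and control preparations. Rinse neurons off uncoated sister wells soon after seeding, assay alongside intact wells next day, and verify by staining that the other cells stayed. Scale each background-corrected rinsed rate to the intact wells' non-neuronal count, then divide by the intact rate. If these fractions cannot explain the anticipated effect, budget for unsorted cultures.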